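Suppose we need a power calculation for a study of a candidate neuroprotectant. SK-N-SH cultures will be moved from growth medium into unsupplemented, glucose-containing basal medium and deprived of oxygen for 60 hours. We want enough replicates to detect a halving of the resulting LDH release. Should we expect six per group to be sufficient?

Start from what the assay records. A reading combines medium background, ordinary leakage and hypoxic damage. Serum contributes LDH and alters growth, so each condition needs its own blank and lysis maximum:

R = (reading − blank)/(maximum − blank).

Hypoxic damage is then D = R(hypoxia) − R(normoxia). Halving it produces a difference of D/2. With standard deviation s, 80% power and two-sided 5% significance, each group needs roughly

n = 16s²/(D/2)² = 64s²/D².

Thus n climbs steeply as D approaches zero, which is where this medium may put it. SK-N-SH cells with glucose but no serum can survive three days of hypoxia largely intact, whereas serum-fed cells leak LDH from about two days. Expect six replicates to fall short, and extra wells to help little.

Because the serum effect varies among laboratories, estimate D and s yourself. Cross hypoxia and normoxia with zero and 10% serum at equal seeding density, reading at 24, 48 and 72 hours. Unless serum-free damage is clear and at least as large, retain 10% serum and calculate n from that arm.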